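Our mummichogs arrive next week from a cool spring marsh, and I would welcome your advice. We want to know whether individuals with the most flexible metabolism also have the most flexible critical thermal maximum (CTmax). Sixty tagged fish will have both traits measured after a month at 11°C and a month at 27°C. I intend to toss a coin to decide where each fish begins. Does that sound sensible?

Skip the coin and begin them all at 11°C. In killifish, expect warm acclimation plus CTmax testing to leave tolerance about 1°C higher and metabolism lower a month into the cold, with no evident reverse effect. Warm starters would show smaller CTmax responses and larger metabolic ones, mimicking a trade-off.

This remedy is reasoned but untested, so keep constant-temperature controls to reveal time and retesting effects. If you must use both sequences, allow six to eight weeks after cooling, compare sequences separately at each temperature, and examine your correlation within each sequence.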